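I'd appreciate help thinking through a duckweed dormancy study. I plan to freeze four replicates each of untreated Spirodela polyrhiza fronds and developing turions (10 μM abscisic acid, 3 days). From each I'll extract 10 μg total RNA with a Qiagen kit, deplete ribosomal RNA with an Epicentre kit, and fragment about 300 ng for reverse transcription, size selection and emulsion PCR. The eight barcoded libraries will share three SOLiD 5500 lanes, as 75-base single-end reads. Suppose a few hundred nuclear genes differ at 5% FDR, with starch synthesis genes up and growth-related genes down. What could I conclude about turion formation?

Ribosomal RNA surviving depletion could consume much of the sequencing, particularly in green tissue, where chloroplast ribosomes add to the load. However, three lanes should give roughly tens of millions of reads per library. Even if 90% were ribosomal, organellar or unmappable, a few million would remain, enough to compare moderately and highly expressed nuclear genes. Such a loss would mainly hide weakly expressed genes, and finding a few hundred differences would itself indicate usable depth.

The loss might not cancel between groups, because fronds and developing turions can differ in chloroplast and ribosome content. Normalising to total reads could then shift all nuclear genes together. Standard median-ratio or trimmed-mean normalisation on nuclear gene counts removes that shift, and carryover would not readily push starch genes up while pushing growth genes down. The changes are relative transcript abundances, but the pattern holds.

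The groups also differ in hormone exposure as well as developmental state. Some changes will be general abscisic acid responses, and a single time point cannot separate those from changes specific to turions. This limits claims about individual genes, but it does not undermine a description of induced development, since abscisic acid is an established turion trigger in this species and starch accumulation is a defining feature of turions.

The supportable conclusion is that, three days into abscisic acid-induced turion formation, expression has shifted away from growth and towards starch storage, as expected for entry into dormancy. The differing genes are reasonable candidates for involvement in that transition. The data would not establish that they cause it, that the tissue is already dormant, or that turions induced by cold or nutrient shortage use an identical programme.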